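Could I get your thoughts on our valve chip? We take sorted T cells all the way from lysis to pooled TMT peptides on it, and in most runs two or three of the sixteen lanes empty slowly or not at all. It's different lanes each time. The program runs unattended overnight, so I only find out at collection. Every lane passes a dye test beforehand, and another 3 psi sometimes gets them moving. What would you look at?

My first suspect is trapped air, since water evaporates through PDMS overnight and leaves bubbles that a few extra psi can shift. If you quench with hydroxylamine and then add formic acid, that can also make bubbles in PDMS. Next are valves sticking after hours closed, then plugs of cell debris or DNA. A short dye test misses all four.

Look at a stalled lane before raising the pressure. A dark-edged meniscus means gas, a membrane that stays deflected when vented means a stuck valve, and material at a constriction means a plug. An overnight run with all reagents but no cells, photographed every ten minutes, will show when trouble starts, and any stall there can't be cell debris. If bubbles or darkening appear at acidification, replace hydroxylamine with Tris, pH 8, at about 50 mM final for an hour.

For air, enclose the chip with water reservoirs, keep control lines filled with water, degas the buffers, and prime against closed outlets at 3 to 5 psi until bubbles disappear. For sticking, use the lowest control pressure that seals reliably, and cycle valves before collection wherever that won't mix samples. For plugs, filter the buffers, wash the cells well, and add Benzonase with 1 to 2 mM magnesium chloride at lysis.

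Meanwhile, program collection one lane at a time, so open lanes can't take all the flow, and finish with a rinse at the extra 3 psi, checking that closed valves still hold. Check reporter totals from stalled lanes too, as they may also have missed trypsin or TMT.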